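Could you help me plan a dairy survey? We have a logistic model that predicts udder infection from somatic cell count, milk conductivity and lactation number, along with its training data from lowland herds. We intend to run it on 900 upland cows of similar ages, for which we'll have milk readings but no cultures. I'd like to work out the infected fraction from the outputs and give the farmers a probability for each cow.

Add milk cultures to the survey. Prevalence inferred from a transferred model's outputs can be badly wrong, whether you average them or use expectation-maximisation, so count confirmed infections.

Culture at least 100 consecutive eligible cows, whatever their scores, for a margin near ±10 percentage points. Check the original probabilities against those results. If they are off, first try adding ln[π/(1 − π)] − ln[t/(1 − t)] to their log-odds, with π the upland prevalence and t the lowland one. Give farmers the adjusted values only if cross-validated deviance drops, with π counted outside each held-out fold.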